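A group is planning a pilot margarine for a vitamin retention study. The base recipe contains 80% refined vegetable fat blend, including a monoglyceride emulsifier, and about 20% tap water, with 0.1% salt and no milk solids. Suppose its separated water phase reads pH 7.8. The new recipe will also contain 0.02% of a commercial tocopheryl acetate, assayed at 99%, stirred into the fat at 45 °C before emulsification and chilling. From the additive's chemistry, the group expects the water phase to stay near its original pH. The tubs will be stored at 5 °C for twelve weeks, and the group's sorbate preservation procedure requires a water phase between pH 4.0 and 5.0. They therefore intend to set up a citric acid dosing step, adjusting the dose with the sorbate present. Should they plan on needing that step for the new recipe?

Tocopheryl acetate is a neutral, fat-soluble ester. Its acetate group is covalently bound, and the molecule has no acidic proton to give to the water. It could release acetic acid by hydrolysis, but the ester is hindered and sits in the fat, so brief mixing at 45 °C and storage at 5 °C should release very little. The dose is about 0.4 millimoles per kilogram, which would yield only about 2 millimolar acid in the water even if every molecule broke down.

Could the unassayed 1% matter? It amounts to 2 milligrams per kilogram of margarine. Even if it were all acetic acid and all entered the water, the concentration would be under 0.2 millimolar. Tap water at pH 7.8 commonly contains bicarbonate at around a millimolar or more, so that extreme assumption would move the pH towards neutrality and leave it far above 5. The refined fat, emulsifier and salt are already represented in the base reading. The group's expectation is therefore chemically sound.

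The preservative has its own effect on pH. Potassium sorbate, the usual form for addition to water, is a weak base and consumes some of the added acid, whereas sorbic acid would supply some acidity itself. Adjusting the dose with the sorbate present accounts for either. The target also matters, because preservation depends mainly on undissociated sorbic acid, whose pKa is about 4.8. Only about a thousandth is in that form at pH 7.8, so an unacidified water phase would have little protection over twelve weeks. Bringing it to between 4.0 and 5.0 is unlikely to cause appreciable hydrolysis of a vitamin ester held in chilled fat, and so should not compromise the retention study.

The exact citric acid requirement will depend on the water's alkalinity and the sorbate dose, which the intended adjustment will accommodate. There is very little doubt that the vitamin will leave that requirement essentially unchanged. The group should set up the dosing step as planned.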